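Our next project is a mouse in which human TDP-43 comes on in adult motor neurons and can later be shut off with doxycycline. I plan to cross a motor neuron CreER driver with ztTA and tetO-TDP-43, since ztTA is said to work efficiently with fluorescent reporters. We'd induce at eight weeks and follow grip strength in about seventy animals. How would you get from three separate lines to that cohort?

Build a small version of the complete cross and blot for human TDP-43 before scaling up. A Cre-to-tTA converter can perform well with a reporter yet give no detectable protein from another tetO responder in neurons. Whether that affects your combination is unknown, and a few mice will tell you.

1. Breed about eight mice heterozygous for all three alleles, and keep nontransgenic littermates. Assign half the triples to induction and leave half uninduced.
2. Induce at eight weeks with your driver's approved regimen. A starting design is fresh tamoxifen at 180 mg/kg intraperitoneally daily for five days, with spares to cover losses of around a tenth. Keep the animals off doxycycline.
3. Collect ventral spinal cord 14 days after the first injection and extract it in RIPA buffer.
4. Load about 30 μg per lane, including nontransgenic tissue and a lysate known to contain human TDP-43. Probe for human TDP-43, total TDP-43 and GAPDH. Stain some sections too, since motor neurons make up little of the tissue.
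5. Divide each total TDP-43/GAPDH ratio by the nontransgenic mean ratio to obtain fold expression.
6. Judge leak from TDP-43 itself in the uninduced triples, because a Cre reporter can turn on where the responder protein stays undetectable. If those mice express it, test animals lacking CreER.
7. If only the positive control reacts, confirm the genotypes and test stop-cassette excision by PCR. An intact cassette sends you to the tamoxifen treatment and the driver. An excised cassette sends you to tTA and the responder, or to another converter. Try ROSA-LNL-tTA first, and put it through the same blot.

If human TDP-43 appears only after induction and at a level that suits your model, keep ztTA and move on to the doxycycline and grip strength experiments.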